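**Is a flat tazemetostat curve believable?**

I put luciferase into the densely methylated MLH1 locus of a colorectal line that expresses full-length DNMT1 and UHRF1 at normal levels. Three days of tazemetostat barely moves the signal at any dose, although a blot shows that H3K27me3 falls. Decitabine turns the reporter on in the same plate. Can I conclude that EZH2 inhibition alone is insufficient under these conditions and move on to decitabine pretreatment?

Yes, you can. Strong induction by an EZH2 inhibitor alone becomes a live possibility when DNMT1 is scarce and truncated, because genes can then remain methylated yet be weakly silenced, probably through poor repressor recruitment. Your cells have normal amounts of full-length DNMT1, so that concern does not apply. In such cells, demethylation generally has to come first. Your blot shows that the drug worked, and decitabine shows that the reporter can respond. Go ahead with pretreatment, keep both single-agent controls, and divide each signal by the vehicle signal.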